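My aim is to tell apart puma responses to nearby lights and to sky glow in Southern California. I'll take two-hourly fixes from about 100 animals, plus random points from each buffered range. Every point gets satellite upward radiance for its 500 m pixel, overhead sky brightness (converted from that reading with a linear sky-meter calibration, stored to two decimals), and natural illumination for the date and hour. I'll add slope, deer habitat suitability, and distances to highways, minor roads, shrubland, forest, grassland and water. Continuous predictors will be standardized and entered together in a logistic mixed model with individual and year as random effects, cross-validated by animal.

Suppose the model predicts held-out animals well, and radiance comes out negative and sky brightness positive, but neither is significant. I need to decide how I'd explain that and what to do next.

I first want to know how much independent information the two light variables contain. Sky brightness is calculated from the same pixel's radiance as a constant plus a multiple of that reading. After standardization, the two columns are therefore identical, apart from rounding and possibly sign. Real sky glow includes light scattered from sources tens of kilometres away, but this conversion adds none of that information.

Rounding to two decimals introduces an error with a standard deviation of about 0.003. If sky brightness has a standard deviation of roughly 0.3 to 1 unit, only about one part in ten thousand to a hundred thousand of its variance is independent of radiance. That may let the software fit both terms, but it inflates their standard errors roughly 100- to 350-fold. The model is separating them using rounding error alone.

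I also wonder about roads and habitat, since they track development too. Even a correlation of 0.8 would inflate a standard error only about 1.7-fold, which this dataset could probably tolerate. That is minor beside the duplicated light variable, and removing roads would not fix it.

Good held-out prediction doesn't reassure me about the separate coefficients. Their combined effect can be stable while each swings wildly, and the same duplication exists in every held-out animal. Habitat may also supply much of the predictive power.

I would explain the opposite signs and nonsignificance as a consequence of entering one measurement twice. They show neither avoidance of lamps with attraction to glow, nor indifference to light. I would refit with radiance alone and report an overall association with lighting. To separate the two responses, I need sky glow from a light-propagation model or independent field measurements, and enough locally dark sites under both bright and dark skies. More fixes or regularization cannot supply that missing contrast.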